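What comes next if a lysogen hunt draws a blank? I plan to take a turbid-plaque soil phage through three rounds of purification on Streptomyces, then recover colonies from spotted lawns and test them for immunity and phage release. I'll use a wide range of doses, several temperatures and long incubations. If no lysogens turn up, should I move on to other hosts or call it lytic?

People will suggest that your conditions were too narrow, but you already cover dose, temperature and time.

I'd question whether the lysate contains just one thing. In an assay that depends on survivors, a lethal component can hide what a gentler one does. A lytic companion could kill your lysogens, whose immunity wouldn't normally extend to an unrelated phage, and you would mislabel a temperate isolate. Trying more hosts could add the companion's range to the confusion.

Check the stock first, since two unrelated phages can survive three plaque purifications together. Lifestyle and host range both describe only the lysate so far. Inspect every well-covered contig in a de novo assembly, and measure many intact particles by electron microscopy. If two genomes and two well-separated tail lengths appear, provisionally give the longer tail to the genome with the longer tape measure gene. Then try separating them on different hosts, verify each stock, and repeat the lysogen hunt with each alone.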